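How can a correctly performed test keep missing what it was designed to find?

Consider claudin-23, a protein of cell junctions. Introduced into cells without other claudins, it migrates on a gel as a single molecule. In colon cells it can seem far heavier, probably because it stays in complexes. Dismiss bands of the wrong size, and you dismiss the protein.

Or consider Legionella pneumophila from water. Confirmation traditionally requires that it fail to grow without cysteine and that it react with antibody-coated latex. Some isolates, for reasons still unknown, break both rules although molecular tests identify them. The biology differs, but in each case a common trait has been treated as a necessary one.

**Exercise**

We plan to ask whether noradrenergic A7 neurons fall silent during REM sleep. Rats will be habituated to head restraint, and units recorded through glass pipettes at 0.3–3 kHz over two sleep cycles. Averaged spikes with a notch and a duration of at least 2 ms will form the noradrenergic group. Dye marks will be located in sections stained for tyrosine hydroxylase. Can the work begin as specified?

**Solution**

Two customary traits have again become compulsory, so any real cell lacking either is misfiled. Duration stands in for band size, and the notch for the latex reaction. In A7, durations overlap between classes and putative noradrenergic spikes are commonly unnotched. The noradrenergic group would shrink, and its missing members' sleep behaviour would be ascribed to other neurons.

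Revise the grouping first. Ordinary spikes lengthen in all phases together, while noradrenergic-type spikes delay the trough without lengthening the first phase. With the main peak upward, measure D2 from onset to the baseline crossing after the peak, and D3 from onset to the trough. Regard D3/D2 above about 1.7 as marking a candidate. The evidence for that exact value is limited, so adjust it to the gap in your data, blind to sleep-wake firing. Accept candidates as putative noradrenergic when their marks lie among stained neurons, regardless of notching or REM silence.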